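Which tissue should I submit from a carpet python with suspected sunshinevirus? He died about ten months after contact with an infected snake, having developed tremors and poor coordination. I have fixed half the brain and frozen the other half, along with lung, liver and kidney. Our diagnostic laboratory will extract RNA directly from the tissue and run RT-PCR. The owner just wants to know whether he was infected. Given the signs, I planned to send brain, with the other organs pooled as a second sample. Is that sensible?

Yes, send them as planned. Brain is a standard specimen for PCR diagnosis in a python with these signs.

The time to think twice is when a laboratory is trying to grow the virus from a snake infected for months. Brain can then be obviously diseased and still yield nothing, so scarce cultures are better spent on a filtered oral-cloacal swab selected for high qPCR load and on pooled liver and kidney. Your laboratory is testing extracted RNA, which can be detected whether or not the tissue contains anything capable of infecting cells. Poor recovery in culture is therefore no reason to withhold brain.

Include hindbrain, use clean instruments for each sample, and pack the brain and the organ pool in separate sterile tubes. Keep them frozen in transit, following the laboratory's instructions, and submit the fixed half for histology. A positive result with valid controls supports infection, especially alongside compatible lesions. A negative result makes infection less likely, although it cannot completely exclude it.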